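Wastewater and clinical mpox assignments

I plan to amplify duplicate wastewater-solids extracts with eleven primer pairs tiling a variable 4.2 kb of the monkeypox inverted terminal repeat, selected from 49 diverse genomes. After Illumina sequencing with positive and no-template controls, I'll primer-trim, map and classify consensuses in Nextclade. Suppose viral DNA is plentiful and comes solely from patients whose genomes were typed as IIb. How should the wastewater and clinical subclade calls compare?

We are comparing a 4.2 kb window with whole genomes, so we first ask whether it holds enough information. Recent IIb lineages differ by few mutations, most of them outside our window. Subclades are much older splits, however, and a variable region chosen from 49 diverse genomes should contain several distinguishing sites. We would need to lose most of those to lose the call, which is unlikely with plentiful template and eleven amplicons. Mixing patients doesn't erase them either, since all their viruses share the IIb background.

The repeat also occurs at both genome ends, so reads can map equally well twice and be discarded by a mapping-quality filter. The copies are essentially identical, so this could cost coverage but wouldn't create another subclade's sequence. We can map to one copy, and the positive control will show whether it survives through to classification.

We should therefore expect both wastewater duplicates to be called IIb, matching the clinical genomes. Nextclade may flag low genome coverage, and finer lineage labels may be absent or differ, but neither would undermine agreement at the subclade level.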